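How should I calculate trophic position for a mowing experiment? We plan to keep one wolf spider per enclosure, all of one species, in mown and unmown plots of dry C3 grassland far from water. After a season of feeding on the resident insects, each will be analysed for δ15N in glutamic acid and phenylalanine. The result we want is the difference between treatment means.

Aquatic prey altering the baseline would be the usual concern, but your site rules that out.

What catches my eye is that the standard 7.6‰ per step comes from other consumers, and a constant used outside its home group can bias every estimate. Spiders do appear to add only about 1.9‰, so their absolute positions are about 0.75 too low without a separate term.

To affect your answer, though, that error would have to differ between treatments. Each of your chains ends in exactly one spider step, in the same species, so the offset disappears on subtraction. True means of 3.4 and 3.1 would read 2.65 and 2.35, still 0.3 apart.

Go ahead with the usual calculation. Take δ15N_Glx − δ15N_Phe for each spider, subtract one treatment mean from the other, and divide by 7.64. Report that difference with its confidence interval.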